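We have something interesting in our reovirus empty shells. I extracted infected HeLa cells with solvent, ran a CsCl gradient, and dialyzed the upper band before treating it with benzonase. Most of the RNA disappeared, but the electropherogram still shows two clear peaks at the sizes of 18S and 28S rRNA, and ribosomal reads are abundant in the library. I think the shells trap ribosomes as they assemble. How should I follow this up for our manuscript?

Your rRNA peaks have no capsid-free fraction beside them for comparison. Cellular RNA can survive solvent, CsCl and benzonase without any shell, so they do not establish trapped ribosomes.

Take equal numbers of uninfected and infected cells through the identical procedure, ideally in triplicate. Collect the upper band's position from every tube, however clear it looks. Sequence, test for enrichment over the uninfected fraction, and compare rRNA amounts by RT-qPCR on equal volumes. Unless rRNA is enriched, report it as indistinguishable from background. If it is, test enclosure by disrupting both fractions and digesting again.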